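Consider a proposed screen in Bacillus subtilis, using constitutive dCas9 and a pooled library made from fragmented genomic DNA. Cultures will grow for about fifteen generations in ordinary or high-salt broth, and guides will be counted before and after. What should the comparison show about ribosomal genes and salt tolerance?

A guide starting at N reads, growing at fraction w of the pool's rate, retains about N × 2^(−g(1−w)) reads after g pool doublings at equal depth. Strong ribosomal repression can therefore empty both arms, leaving no usable ratio, while mild repression preserves counts.

This happens in S. aureus RN4220 antibiotic screens. For Bacillus in salt it is a risk to check, with no direction predicted. Use coding-strand guides unless they fall below 10 reads in both arms, and there score the milder template-strand guides separately against intergenic guides. Since smaller g alone favors slow growers, verify gains by colony counts with and without salt, including a non-targeting control.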